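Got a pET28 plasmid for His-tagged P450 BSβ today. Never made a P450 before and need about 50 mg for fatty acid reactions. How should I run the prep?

Start with 2 L of BL21(DE3) in TB with 50 µg/mL kanamycin. Grow at 37 °C to OD600 0.8, add 0.5 mM aminolevulinic acid (the heme precursor) and 0.2 mM IPTG, then shake for 20 hours at 20 °C.

Sonicate in 50 mM potassium phosphate, pH 7.5, with 300 mM NaCl and 10% glycerol. Much of the enzyme may still lack heme, so incubate the cleared lysate for 16 hours at 4 °C with 0.02 mg hemin (freshly dissolved in dilute NaOH) per mg total protein. Spin again, load onto 5 mL of Ni-NTA, wash with 20 mM imidazole and elute with 250 mM. Promptly desalt the red fractions, since imidazole binds heme, and store aliquots at −80 °C.

Expect a Soret near 417 nm. Quantify by pyridine hemochrome and grow more if needed.

BSβ uses hydrogen peroxide, so you need no reductase or NADPH. Test it on myristic acid, adding peroxide in roughly 0.2 mM portions to limit inactivation.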